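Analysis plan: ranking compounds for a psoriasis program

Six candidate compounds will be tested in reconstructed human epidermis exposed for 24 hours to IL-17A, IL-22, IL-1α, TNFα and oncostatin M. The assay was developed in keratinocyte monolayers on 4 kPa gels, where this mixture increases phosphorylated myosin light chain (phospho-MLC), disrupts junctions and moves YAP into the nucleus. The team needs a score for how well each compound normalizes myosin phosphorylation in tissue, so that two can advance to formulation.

Scoring will reward a return to untreated tissue levels. These cytokines can lower phospho-MLC in stratified epidermis while raising it in monolayers, even on soft gels, so rewarding suppression could advance compounds that deepen the defect.

Because evidence for this reversal is limited, independent pilot tissues will first establish the direction and a clear separation from controls. Using background-subtracted epidermal intensities, we will calculate:

Recovery = (cytokines with compound − cytokines alone) / (untreated − cytokines alone).

Scores nearest 1 rank highest. Junction damage and nuclear YAP will be scored separately, since both occur whichever way phospho-MLC moves.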